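A transporter with its calcium sensor cut off can still be switched on by calcium in charged lipid vesicles at low salt. Magnesium works too, so the ions are probably just steadying the membrane. Comparing something with nothing cannot distinguish its particular talent from what its chemical relatives would also do.

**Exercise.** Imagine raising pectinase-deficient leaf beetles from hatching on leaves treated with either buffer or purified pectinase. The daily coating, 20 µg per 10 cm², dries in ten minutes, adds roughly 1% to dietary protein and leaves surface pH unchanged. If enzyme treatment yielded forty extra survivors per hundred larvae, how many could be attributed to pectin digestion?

**Solution.** Buffer corresponds to the calcium-free vesicles, and pectinase to calcium. Its particular talent is catalysis, but like other proteins it is also edible. Because the leaf's own protein is shut behind walls that these larvae barely penetrate, 1% understates the addition. Claiming all forty would overrate digestion, and this design cannot supply the correct number.

Such larvae survive better on even a slight coating of inactive protein, probably because they can readily use it as food. Add a boiled-enzyme group, confirm its inactivity, and anticipate partial rescue. Add serum albumin too, to show what an unrelated protein achieves. Apply both daily at 20 µg per 10 cm² in the same vehicle, and attribute to digestion only the survivors gained with active enzyme beyond those gained with boiled.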